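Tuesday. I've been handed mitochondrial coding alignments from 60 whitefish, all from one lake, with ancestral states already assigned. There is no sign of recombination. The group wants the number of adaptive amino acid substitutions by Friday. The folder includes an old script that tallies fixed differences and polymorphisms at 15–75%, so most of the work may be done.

Wait, everything here is linked. Any sweep could have fixed slightly damaging mutations too, and the script throws away the near-fixed variants that would show it. I'd be crediting those fixations to adaptation.

So I need classes first: 1–8 copies (low), 9–45 (medium) and 46–59 (high). Each gets R = PA/(PS + 1), from its replacement and silent polymorphisms. WA and WS average copy number times the respective variant count, empty bins included.

I'll compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all), resampling whole sequences for uncertainty.

If D1 is convincingly positive and the script's estimate is positive, hitchhiking is likely and I'll use 9–59 copies. If D1 is about zero, with D2 negative and D3 positive, clonal interference favours 9–45. Strongly negative D2 without positive D3 overrides D1, since background selection could make both answers much too small.

Friday's table will show counts and a = kA − kS × R for both windows, with kA and kS the replacement and silent fixations. The guidance rests on constant-size simulations, so I must ask about bottlenecks in this lake.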